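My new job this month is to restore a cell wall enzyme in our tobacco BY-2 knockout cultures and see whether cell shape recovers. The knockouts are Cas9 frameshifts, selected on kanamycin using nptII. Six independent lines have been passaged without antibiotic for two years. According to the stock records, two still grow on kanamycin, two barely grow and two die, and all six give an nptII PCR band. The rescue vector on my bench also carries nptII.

Above all, I need a recipient in which resistance and nptII transcript have both disappeared completely. The two barely growing lines are out, along with the resistant pair, because leftover expression could give me many calli that never received the rescue vector.

The PCR bands tempt me to change markers, but they only show that DNA is present. In Phytophthora sojae, fresh nptII can confer resistance alongside a fully silent copy. That evidence is slim, and silent plant transgenes sometimes do silence incoming ones, so I must check it in these cells. At least nptII did not replace my target gene, which would rule this approach out.

1. I will keep the two sensitive lines off antibiotic and retest them at our standard kanamycin dose, beside wild type and a resistant line.
2. I will require a negative nptII RT-PCR, with actin amplifying from each sample and nptII from the resistant line.
3. I will plate mock-transformed cells at working density. They must form calli readily without kanamycin and none with it. Otherwise I will try the other line, or passage further and retest.
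4. I will put synonymous changes in the rescue gene's guide sites, since the original Cas9 may still be active.
5. I will transform the recipient and wild type, selecting at that same dose and repeating the mock. Persistent background, or success only in wild type, means changing markers.
6. If the mock stays clean, I will establish clonal lines from the calli and genotype them.
7. Before judging cell shape, I will measure the restored transcript against wild type in the appropriate growth phase, using the synonymous changes to distinguish it from the frameshifted message.

To size the full screen, I will divide the lines wanted by the pilot's fraction with a correct construct, then by the fraction of those expressing it.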